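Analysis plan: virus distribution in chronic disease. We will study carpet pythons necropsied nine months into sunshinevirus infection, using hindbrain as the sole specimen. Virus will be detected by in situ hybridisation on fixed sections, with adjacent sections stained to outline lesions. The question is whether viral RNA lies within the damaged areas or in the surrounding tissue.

Hindbrain is the appropriate specimen. Long-infected carpet pythons give misleading negatives when their brains are submitted for routine culture, which is why culture relies on high-load swabs, liver and kidney. Our assay detects RNA where it lies and involves no virus growth, so that difficulty does not apply. An isolate from elsewhere in the body could not locate virus within a brain lesion.

We will therefore use hindbrain as proposed, run positive and negative hybridisation controls, align adjacent sections, and report signal inside and outside lesions for each snake.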